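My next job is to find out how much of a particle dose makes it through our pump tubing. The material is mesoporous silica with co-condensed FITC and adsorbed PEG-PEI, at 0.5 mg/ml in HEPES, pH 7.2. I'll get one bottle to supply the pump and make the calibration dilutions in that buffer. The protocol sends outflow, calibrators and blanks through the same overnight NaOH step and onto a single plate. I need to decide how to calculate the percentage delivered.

I should read the outflow against the planned curve and calculate delivery in the normal way. The deciding fact is that one bottle supplies both the calibrators and the pump, with the same buffer and treatment afterwards.

The coating would matter if I were calibrating with uncoated particles. FITC silica of this type loses roughly 80 to 95% of its signal in HEPES at pH 7.2 when PEG-PEI is adsorbed. Read directly against bare standards, even a fully delivered dose would look mostly lost in the tubing. In my run, whatever the coating does to brightness is already built into the slope, so I have no correction to make or control to add.

I'll fit signal against concentration for the calibrators, subtract the blank from the outflow reading and divide by the slope. Multiplying by the collected volume gives the amount delivered. The amount supplied is 0.5 mg/ml times the volume pumped. I'll divide delivered by supplied, multiply by 100 and report that percentage.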